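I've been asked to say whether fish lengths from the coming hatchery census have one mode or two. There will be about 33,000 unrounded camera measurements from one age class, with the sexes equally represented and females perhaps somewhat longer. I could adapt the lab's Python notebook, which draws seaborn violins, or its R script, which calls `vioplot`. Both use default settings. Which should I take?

Either way, I'd be inheriting somebody else's decision about how much detail to iron out. A curve smoothed enough to look tidy can also lose a real notch between two peaks, and nothing in the picture reveals the loss.

Here the notch would lie between males and females. If they're around 2.5 within-sex SD apart, default `vioplot` can show one bulge even at this sample size, probably from oversmoothing, whereas seaborn resolves two. That's a fact about particular implementations, which a bandwidth formula wouldn't tell me. With the R script, I could miss the very split I'm looking for.

I'll take the notebook, but I won't write "unimodal" just because a violin has one bulge. I'll also run `diptest::dip.test` in R and compare a finely binned histogram. A small p-value counts against one mode whatever the outline. If all are negative, I'll write "no evidence of multimodality" and name the functions used.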